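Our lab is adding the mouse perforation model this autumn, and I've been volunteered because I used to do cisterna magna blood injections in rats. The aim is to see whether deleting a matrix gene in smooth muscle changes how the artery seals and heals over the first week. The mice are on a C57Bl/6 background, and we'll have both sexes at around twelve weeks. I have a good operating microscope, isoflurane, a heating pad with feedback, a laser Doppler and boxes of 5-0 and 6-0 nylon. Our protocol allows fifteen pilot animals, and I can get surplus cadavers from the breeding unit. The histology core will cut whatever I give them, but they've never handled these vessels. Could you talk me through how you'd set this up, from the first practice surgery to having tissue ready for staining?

I'd locate the puncture first. In C57Bl/6 it usually seems to lie in the proximal intracranial internal carotid (ICA), which bends sharply, so sampling only the bifurcation can miss it.

- Practice on about ten fresh cadavers, passing blunted 5-0 nylon through the external carotid stump into the ICA. Sites vary, so leave it 2 mm past resistance and gently lift the brain to see its exit.
- Use five pilots terminally, under 1.5 to 2% isoflurane at 37°C. Advance roughly 10 mm to resistance, push 1 mm further and withdraw immediately. A sustained Doppler fall after withdrawal supports bleeding.
- Recover ten, both sexes, for days 1, 3 and 7, with buprenorphine, fluids and mash. Expect 20 to 30% mortality.
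- Perfuse gently with PBS and 4% paraformaldehyde and postfix overnight. Cut the ICA flush with the carotid canal, leaving artery, branches and clot on the brain.
- Photograph, paraffin-embed and request serial 5 µm sections from the proximal end, staining every tenth. If the hole is missing or at the edge, examine the skull base stump.

Give the core practice brains first, and pilot some knockouts, which may bleed more.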